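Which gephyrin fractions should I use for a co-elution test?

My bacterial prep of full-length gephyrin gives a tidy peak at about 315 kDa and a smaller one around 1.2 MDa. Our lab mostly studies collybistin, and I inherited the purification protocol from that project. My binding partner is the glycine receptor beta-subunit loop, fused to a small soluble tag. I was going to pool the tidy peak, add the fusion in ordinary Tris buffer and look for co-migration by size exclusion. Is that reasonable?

Yes, go ahead with the trimer peak.

Your colleagues may be wary of it because it matters for their experiment. Collybistin, even without its SH3 domain, does not stay with isolated trimers on the column in plain buffer. Their very large assembly needs the higher oligomers or brain lipids, probably because it depends on E-domain dimerization.

Your partner is the receptor loop, though. Ordinary gephyrin trimers bind it well without lipid, so you have no reason to switch pools or prepare micelles.

Mix the trimers with a modest molar excess of fusion, counting gephyrin as monomers and keeping both in the micromolar range. Leave the sample on ice for about half an hour, spin it, and run it in your usual reducing buffer. Inject each protein separately at the same concentration, and include gephyrin with the tag alone to exclude binding through the tag.

Then put matching fractions on a gel. Binding will show as fusion protein moving from its late position into the gephyrin fractions. Rely on those bands, because a small partner may barely shift the gephyrin peak.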